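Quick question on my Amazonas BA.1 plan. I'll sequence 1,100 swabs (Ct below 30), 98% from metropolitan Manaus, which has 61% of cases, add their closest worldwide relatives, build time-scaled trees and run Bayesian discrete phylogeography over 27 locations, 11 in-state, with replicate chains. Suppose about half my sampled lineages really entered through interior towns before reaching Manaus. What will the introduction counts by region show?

I first work out what the interior contributes: about 22 genomes across up to ten locations, representing 39% of cases. Per case, Manaus is sampled roughly 30 times more heavily.

Discrete phylogeography reconstructs ancestral locations from the sampled tips. If a lineage entered an interior town, moved to Manaus and was sequenced only there, I would see foreign relatives beside a Manaus clade, and the model would infer direct entry into Manaus. Even when an interior genome is caught, it may fall among many Manaus tips, and BA.1's low diversity will often leave the direction unresolved, favouring spread outward from Manaus.

Could the bias be small enough to live with? To recover half the entries, I would need early interior samples from most of those lineages, and 22 genomes cannot plausibly supply them. Replicate chains would simply agree on the same biased answer.

So I expect the counts to assign nearly all introductions to metropolitan Manaus, roughly 90% or more, probably with strong support, even though half entered elsewhere. They would look much the same if Manaus really were the sole gateway. I would report them as where lineages were first detected, and sequence more early interior swabs before comparing entry routes. Subsampling by case share can expose the sensitivity, but cannot restore missing interior ancestors.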